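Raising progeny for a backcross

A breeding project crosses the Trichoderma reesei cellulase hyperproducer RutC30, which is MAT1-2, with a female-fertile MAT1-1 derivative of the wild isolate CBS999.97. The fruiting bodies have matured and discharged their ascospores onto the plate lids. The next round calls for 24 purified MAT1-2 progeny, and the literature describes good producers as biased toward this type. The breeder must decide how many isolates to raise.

Plan on only about a quarter of viable progeny being MAT1-2, so expect to type about 96 isolates (24/0.25), and raise extra for chance and losses. RutC30 is heavily mutagenized and rearranged, and its surviving progeny need not segregate 1:1. Spore death is the plausible but unproven cause, and random picking cannot undo it. The bias among good producers is merely enrichment over this low baseline. Because the fraction is known for only one parental pair, type 50–100 unselected isolates and size the experiment from their overall frequency.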